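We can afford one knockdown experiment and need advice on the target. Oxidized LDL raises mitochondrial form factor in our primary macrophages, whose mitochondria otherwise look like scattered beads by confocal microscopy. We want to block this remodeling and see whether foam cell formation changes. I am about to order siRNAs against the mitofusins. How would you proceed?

Hold the order, because you might block the wrong process. Beads score near 1 on perimeter²/(4π × area), and budding during division can push that upward just as fusion can.

Fix treated and untreated cells from several donors at your imaging time point. On electron micrographs, measure each profile's longest diameter, aiming for 100–150 per condition, and compare the distributions. Longer profiles, together with continuous tubules, would justify targeting the mitofusins. Smaller profiles would point toward fragmentation, making the fission protein DRP1 the better first target.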